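Does tolerance belong to an organism, or partly to its surroundings? The detergent SDS strongly inactivates free hantavirus, yet without heat it can leave infected cells infectious. Possibly the viscous cell debris shields the virus, or there is too little detergent per cell.

Now take gut lining cultured with little oxygen above it. Ordinary fasting levels of bile can destroy it. Add resident bacteria, themselves damaging alone, and it stays intact, for unknown reasons. In each case, the stripped-down preparation gives way to something the fuller one withstands.

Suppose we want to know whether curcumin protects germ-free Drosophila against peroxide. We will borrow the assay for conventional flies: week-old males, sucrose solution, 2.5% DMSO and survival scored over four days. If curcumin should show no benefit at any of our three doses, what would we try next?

You may want more curcumin. But these flies, like the free virus and sterile lining, have lost their usual company, and their detergent or bile is DMSO. At 2.5%, it can itself kill germ-free adults though conventional flies cope. We don't know the mechanism, but those deaths could bury a real benefit, which adding a solvent-free control won't recover.

Restart with every group at 0.25%, using fully dissolved 400× stocks, after piloting that level in germ-free males. And don't expect bacteria to rescue flies as they do gut cultures, because recolonized flies can fare worse. Compare vehicle with solvent-free food separately in every microbial condition you include.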